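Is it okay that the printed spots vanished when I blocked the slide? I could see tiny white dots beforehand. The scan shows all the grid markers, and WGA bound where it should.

Yes, that's completely normal. The white dots were dried salts from the printing buffer, which dissolve as soon as the slide gets wet. The material that stays attached is far too thin a layer to see by eye. Your grid markers are all there and WGA bound where expected, so the print survived and you can carry on with your samples.

A few habits help now that the spots are invisible:

- Photograph the next slide before blocking, and note where the arrays sit relative to the barcode or a corner. Fit any gasket while you can still see the dots, and avoid marker pen, which can leach and fluoresce.
- Keep the surface wet from blocking through to the final wash, since drying partway causes streaks and high background.
- Pipette at the edge of each well so that the tip never touches the printed area.
- Finish with a brief water rinse and spin the slide dry, so that fresh salt deposits don't show up in the scan.

Keep this WGA scan and its scanner settings as a reference for the batch. WGA only vouches for the glycans it recognises, so if an important sample comes up negative on other spots, check those with a lectin or antibody known to bind them.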